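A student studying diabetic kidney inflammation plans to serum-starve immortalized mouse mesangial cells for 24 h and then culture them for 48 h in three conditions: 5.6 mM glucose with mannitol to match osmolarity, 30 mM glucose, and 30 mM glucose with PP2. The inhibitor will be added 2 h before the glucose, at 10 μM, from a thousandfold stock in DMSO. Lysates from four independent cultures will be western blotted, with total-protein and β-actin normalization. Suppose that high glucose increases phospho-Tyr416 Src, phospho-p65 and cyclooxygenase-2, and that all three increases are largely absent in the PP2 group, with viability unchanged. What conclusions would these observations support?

Let's imagine that we conclude c-Src drives the inflammatory response, and a later knockdown shows that it doesn't. Mannitol, loading controls and viability all looked fine, so what could they have missed?

We might first suspect DMSO, since only the PP2 group is stated to receive it. A thousandfold dilution gives 0.1%, however, and to fool us that would have to nearly abolish three responses without affecting viability. Such a large effect is unlikely at this concentration. We should match DMSO across the groups, but it is a poor explanation for the result.

Next we ask what PP2 inhibits. It blocks Fyn, Yes and Lyn as well as c-Src, and the phospho-Tyr416 antibody recognizes the conserved activation loop in these relatives. At 10 μM, PP2 can also affect kinases outside the family, including RIPK2 and the EGF receptor, which can feed into NF-κB. Losing phospho-Tyr416 shows that the drug worked on the Src family, but cannot show which target mattered downstream. Another family member could easily account for the whole effect. An unrelated kinase is less likely, given that glucose itself raises phospho-Tyr416, but remains credible. This is the likeliest source of our imagined mistake, and it arises only if we name c-Src specifically.

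We can therefore conclude that high glucose, beyond its osmotic effect, increases Src-family activation, p65 phosphorylation and cyclooxygenase-2 in these cells, and that PP2 largely prevents those increases without killing them. The likeliest interpretation is that Src-family activity contributes upstream of both inflammatory markers. We have not shown that p65 drives cyclooxygenase-2, or that this happens in a diabetic kidney. To claim c-Src itself, we would add a knockdown with rescue, ideally supported by a structurally unrelated inhibitor.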